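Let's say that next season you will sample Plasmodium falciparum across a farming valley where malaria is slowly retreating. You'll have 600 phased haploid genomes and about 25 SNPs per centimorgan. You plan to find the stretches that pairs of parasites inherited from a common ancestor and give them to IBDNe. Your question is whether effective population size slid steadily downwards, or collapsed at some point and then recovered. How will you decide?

Begin by running your analysis on a simulated history that you know is smooth. Match the valley's sampling, recombination rate and markers, and save the genealogies. You need this because IBDNe often draws a dip around 20 generations ago in this parasite when nothing happened then.

Segments of that age average 2.5 centimorgans, so you'll be tempted to blame short segments and raise your minimum from 2 to 4. But in simulated declines, part of the dip comes from immediate relatives, with a common ancestor under 1.5 generations back. Their segments are long and pass straight through that filter. Remove those segments and the dip shrinks greatly. Results do differ from lab to lab, so check it yourselves.

Here is how. Extract the true segments from your genealogies. Call segments too, using hmmIBD at 2 centimorgans, which is slow but less biased than the usual alternatives. Now remove true segments younger than 1.5 generations, and any call that overlaps one in the same pair. Run IBDNe four times, on true and called segments, before and after removal.

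Does removal shrink the dip? Then relatives could be behind a similar dip in your valley. Does it persist only with called segments? Suspect calling errors. Does it persist with true segments? Suspect the estimator or your sampling. And don't assume the same benefit if your data contain genotyping errors.

Your real segments, of course, come without ages. You can prune isolates until no pair shares more than half its genome, yet field curves still dip. We don't know why. It might be remaining relatives, population structure or real decline. If your simulation points to relatives, try stricter pruning first, comparing thresholds against the known history, because its benefit hasn't been established.

Then report the broad trend and call the dip a possible artifact. Even if it survives every filter, claim a collapse and recovery only with independent evidence.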